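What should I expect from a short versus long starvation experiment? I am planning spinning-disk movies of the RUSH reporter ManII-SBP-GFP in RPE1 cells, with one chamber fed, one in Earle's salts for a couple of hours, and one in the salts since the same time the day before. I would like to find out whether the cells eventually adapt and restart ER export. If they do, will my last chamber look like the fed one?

A RUSH arrival time combines biotin uptake, unhooking and the transport of one particular cargo, so it can remain long while other proteins are exported normally.

Expect both starved chambers to be slow. Yet other cargoes do recover in these cells. Golgi arrival of ss-DsRed, released from aggregates by SLF, is late at 2 hours and about normal at 24. Accumulation of endogenous ERGIC-53 at new peripheral sites likewise slows and recovers. Your movies alone would suggest that no adaptation occurs.

Long starvation might slow biotin-triggered release, or ManII export might really stay slow. You can probe that by giving fed and starved cells much more biotin. If the difference disappears, release was limiting. If it survives, see whether ManII is also late in the SLF system.

For your adaptation question, skip extra RUSH cargoes, which all share the release step. Add ss-DsRed with 50 µM SLF and trigger-free imaging of endogenous SNAP-tagged ERGIC-53 at all three time points. If those recover while RUSH lags, report their recovery and describe the remaining delay as specific to that cargo or assay.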